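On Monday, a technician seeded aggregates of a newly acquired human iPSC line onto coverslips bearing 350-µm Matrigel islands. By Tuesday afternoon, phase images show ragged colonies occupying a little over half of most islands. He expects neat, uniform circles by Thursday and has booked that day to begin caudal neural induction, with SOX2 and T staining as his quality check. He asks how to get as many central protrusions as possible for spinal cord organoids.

He should induce on Tuesday, and the reason follows from how a colony acquires its pattern and its shape.

The pattern comes from confinement. Under induction, interior cells become SOX2-positive and border cells become T-positive, usually even when the island is overcrowded.

The shape appears to need suitable forces too, with border cells moving outward as tension builds in the middle. Most colonies induced with space remaining protrude, while those induced after filling the island mostly swell into domes. Crowding may disturb those forces, though this has not been proved.

Waiting for neat circles would thus probably cost him most of his protrusions, and his quality check would still pass. He has to control coverage beforehand and measure shape directly afterward.

1. On the day after seeding, feed in the morning and inspect in the afternoon. Divide the area occupied by cells by the island area.
2. Proceed when most islands reach about one half or more and still show uncovered Matrigel, as his do now. If a batch has already closed over, seed again with fewer cells.
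3. Add 10 µM SB431542 and 3 µM CHIR99021, replacing the medium every day for three days. The center should separate from the edge on the second day and rise during the third.
4. Examine confocal side views, distinguishing a local protrusion above a flat base from a dome that spans the island. Log SOX2 and T as a separate result.
5. Gently free protruding colonies from the live coverslips without enzymes. Grow each in its own low-attachment well with 20 ng/mL bFGF for six days.

The ideal coverage is not precisely known, and the evidence is largely qualitative and mainly from one line. Below confluence, more cells tend to give longer protrusions, so the earliest start is not necessarily the best. For later runs, he should try about 50%, 70% and 90% coverage alongside a confluent control and choose by protrusion frequency and height on day three.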